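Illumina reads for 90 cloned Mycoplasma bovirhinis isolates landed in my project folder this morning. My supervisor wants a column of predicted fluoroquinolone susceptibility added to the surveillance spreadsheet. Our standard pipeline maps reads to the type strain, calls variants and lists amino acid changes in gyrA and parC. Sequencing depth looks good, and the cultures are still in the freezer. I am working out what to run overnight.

The pipeline's table could label about half of the Ser80 mutants as wild type. Many field isolates have a second, divergent gene, parC′, which may alone carry the substitution. Its reads will largely fail to map to type-strain parC or be filtered out, while ordinary parC gives a well-covered, reassuring call. Mapping has the same blind spot as type-strain primers.

Tonight I will assemble each genome de novo and search it with ParC using tblastn and genetic code 4. I will sort the hits into GyrA, ParC and ParC′, which is roughly 76% identical to ParC, then align each to Escherichia coli for numbering. Finding neither homolog invalidates a result, and I can settle doubtful absences with separate PCRs.

I will enter "low" for substitutions at both GyrA Ser83 and Ser80 of either homolog, and "higher" only where all homologs present are unchanged. Other genotypes need measured minimum inhibitory concentrations. I will also request those for some "higher" isolates and some whose call depends on ParC′, because its contribution is inferred from association alone.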